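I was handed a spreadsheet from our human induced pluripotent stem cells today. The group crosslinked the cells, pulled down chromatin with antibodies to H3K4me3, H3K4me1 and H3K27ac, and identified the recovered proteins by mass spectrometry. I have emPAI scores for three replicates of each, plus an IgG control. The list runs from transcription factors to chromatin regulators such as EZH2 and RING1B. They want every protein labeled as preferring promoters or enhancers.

My first thought is to call a promoter when H3K4me3 wins and an enhancer when H3K4me1 wins. But what does a score measure? It reflects the marks on every fragment a protein occupies, regardless of how its peaks are annotated.

That matters for EZH2. Polycomb proteins spread around repressed promoters, where both marks can be similarly low. I should expect near ties, with PRC2 tipping toward H3K4me1 and receiving false enhancer calls. RING1B could tip the other way, so the narrow margin tells me more than its direction. Three agreeing replicates won't protect me, since they all sample the same chromatin.

I will work in this order.

1. I will average emPAI across replicates and keep proteins at least fivefold above IgG.
2. I will make provisional calls from the higher score and write the H3K4me3/H3K4me1 ratio beside each.
3. I will flag every PRC1 and PRC2 subunit as unreliable by name, whatever its ratio. Their enhancer calls will read "possible binding around repressed promoters." Other near ties will be ambiguous, since a tie need not mean binding to both elements.
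4. For proteins with emPAI of about 0.1 or more, I will divide the H3K27ac score by the larger of the two methylation scores to rank activity roughly. A low value with a near tie fits repressed promoters without proving it.
5. Where ChIP-seq exists, I will correlate binned protein signal with each mark and inspect both marks over whole bound regions, plus several kilobases of flank. The margins of the wrong calls will set my near-tie cutoff. I will report accuracy for each class, with and without Polycomb.

The evidence for this pattern is limited to one mouse stem cell line and protocol, so I need that last step to learn whether it holds in our human cells.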